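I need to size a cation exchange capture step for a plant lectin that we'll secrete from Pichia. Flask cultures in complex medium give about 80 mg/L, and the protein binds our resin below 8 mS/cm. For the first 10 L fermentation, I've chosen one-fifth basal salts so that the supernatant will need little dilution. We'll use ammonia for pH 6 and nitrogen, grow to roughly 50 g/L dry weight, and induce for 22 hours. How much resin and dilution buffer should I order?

A quick sizing from those figures would assume too little salt in the load, and it could leave you with a column and no lectin to put on it. The medium needs about 5 g/L ammonium chloride from the outset, and the capture step must be designed around that.

Lowering the phosphoric acid also lowers the ammonia taken up during the initial pH adjustment. You would begin with about 70 mM ammonium in place of 350 mM, and pH control may not sustain even that. Such cultures can lose their entire secreted product to sudden proteolysis.

1. Make up your diluted salts, add 5 to 6 g/L ammonium chloride, and then set the pH with ammonia. Do this before inoculation, because waiting for a bad gel is too late.

2. Treat the first fermentation as a pilot. From the glycerol feed onward, check ammonium and retain supernatant at intervals of a few hours. Supplement again early if ammonium is running down.

3. Quantify intact lectin on reducing gels, since disulfides can hold a cleaved protein together. Harvest at its maximum. If cleavage continues with plenty of ammonium, shorten induction and reduce biomass.

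4. Measure harvest conductivity. The supplement adds roughly 12 mS/cm at the start. The volumes of diluent per volume of supernatant are approximately (harvest − target) ÷ (target − diluent), all in mS/cm. If the harvest were 25, the target 7 and the diluent 1, you would need about three volumes. Confirm this with a meter, or diafilter instead.

5. Calculate resin volume as intact titer × supernatant volume ÷ dynamic binding capacity, and add about 25% as a margin. Measure that capacity on a small column with the conditioned pilot harvest before placing the full order.

Support for this dose is limited to a few protease-sensitive proteins, so your lectin may tolerate less. Lower it only after a side-by-side run shows that the product stays intact.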